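A hasty reader, seeing one of a protein pair's two binding orientations disappear after mutation, credits the mutation alone. But the fluorescent dye used to watch can destabilise that same orientation, which may still dominate in the unlabelled mutant.

Similarly, mouse brain clock tissue slows its rhythm less in response to the protein CRY1 when CRY1's partner is fused to a light-producing reporter. The fusion possibly changes their interaction, although other differences between mouse lines could matter.

Both reporters ride on a participant in the event being measured.

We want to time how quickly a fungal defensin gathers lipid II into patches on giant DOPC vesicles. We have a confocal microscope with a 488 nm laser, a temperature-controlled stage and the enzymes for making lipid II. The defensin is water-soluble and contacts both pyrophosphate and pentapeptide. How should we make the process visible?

Again a participant must carry the reporter, which may weaken whichever contacts lie nearby.

- **Carrier:** lipid II matches the dyed protein or clock partner.
- **Vulnerable interaction:** stem recognition matches protein pairing.
- **Misreading:** "no clustering" matches the lost orientation or muted response.

The conventional site, the stem lysine, could leave us nothing to time. Labelling it can hide a stem-binding defensin's clusters, probably by hindering binding or assembly, even if the side chain appears free.

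Instead, build lipid II from omega-azido undecaprenyl phosphate using MraY and MurG, and click NBD-alkyne onto the tail's tip. Film vesicles containing about 0.4 mol%. Because support for this placement comes from one ligand, confirm assembly by atomic force microscopy with 1 mol% native lipid II.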